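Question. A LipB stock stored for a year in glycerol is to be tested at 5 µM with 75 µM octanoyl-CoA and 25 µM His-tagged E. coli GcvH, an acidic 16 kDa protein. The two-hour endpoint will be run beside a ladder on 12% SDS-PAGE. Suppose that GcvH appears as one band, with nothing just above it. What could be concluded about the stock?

Model answer. This test relies on knowing where a slightly heavier form of a small acidic protein ought to appear. Because these proteins bind detergent weakly, neither their masses nor a ladder will locate them dependably, and a lone band does not reveal which form it contains.

Someone looking for product above the substrate would declare the enzyme dead. Someone who thought 126 Da too little to resolve would declare the gel useless. Both could be looking at complete conversion.

Nothing can yet be concluded, but the same kind of gel can answer the question. Octanoyl-GcvH migrates visibly faster than apo-GcvH on 12% SDS-PAGE, an observed behaviour with no proven explanation. Quench the endpoint in SDS loading buffer and run it next to apo protein, a no-enzyme control and a mixture of endpoint and apo protein. Include known product to check that the run resolves the pair. If the endpoint stays level with apo protein, there is no detectable conversion. If it lies lower and the mixture gives two bands, the stock is active.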